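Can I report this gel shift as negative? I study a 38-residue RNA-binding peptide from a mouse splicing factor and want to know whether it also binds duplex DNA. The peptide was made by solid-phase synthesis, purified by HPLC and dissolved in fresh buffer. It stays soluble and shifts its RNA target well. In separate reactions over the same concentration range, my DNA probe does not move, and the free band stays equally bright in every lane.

Yes, you can. A missing DNA shift is suspect when an RNA-binding protein comes from bacteria, because host RNA can follow it even through denaturing purification and mask DNA binding. In that case you would compare RNase-treated and mock-treated portions before deciding.

Your peptide was chemically synthesized, so it had no host RNA to pick up, and digestion would have nothing to remove. It is also soluble and active on its known target. Report no detectable binding to this DNA, state the buffer and highest concentration, and show the RNA shift as your positive control.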